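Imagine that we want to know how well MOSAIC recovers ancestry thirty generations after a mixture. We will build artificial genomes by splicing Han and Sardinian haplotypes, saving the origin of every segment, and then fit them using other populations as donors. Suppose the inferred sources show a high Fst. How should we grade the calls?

With real people, we would have to be careful here. Their true ancestry is hidden, and source Fst barely relates to expected accuracy, so we would consult expected accuracy together with Rst, a measure of how differently the donors relate to each source. But notice that we are saving every segment's origin. We hold the answer key, and no proxy can improve on it. Match the inferred ancestries to the true ones, calculate the squared correlation between inferred and true ancestry across positions, and report that as the grade.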